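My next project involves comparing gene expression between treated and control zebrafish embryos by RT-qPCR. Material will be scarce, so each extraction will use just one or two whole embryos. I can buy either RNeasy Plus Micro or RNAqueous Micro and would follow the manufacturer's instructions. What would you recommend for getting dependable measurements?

Start with RNeasy Plus Micro, whose gDNA Eliminator column removes nearly all genomic DNA from samples like yours. Following the RNAqueous instructions leaves contaminated RNA, DNase step included. That kit needs an additional Heat&Run digest, and even then a little DNA remains.

Verify each preparation by qPCR on 2 ng of RNA that has not been reverse transcribed. Test elfa together with loopern4, since a multicopy repeat detects residues that a gene assay overlooks. Your genomic DNA control must amplify. Digest and recheck if elfa is positive or loopern4 is strong, and proceed if neither exceeds water.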